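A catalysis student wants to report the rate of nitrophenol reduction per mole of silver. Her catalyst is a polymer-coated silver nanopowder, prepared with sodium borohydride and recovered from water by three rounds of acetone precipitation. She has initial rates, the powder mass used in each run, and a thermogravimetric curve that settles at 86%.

Borohydride yields borate, which acetone can reprecipitate in every round. Suppose the crystalline material contains weight fractions S of silver and T of the borate tincalconite. Heating removes polymer and water, leaving masses proportional to S and 0.69T. Silver's share of the residue is therefore S / (S + 0.69T), and its powder fraction is w = 0.86 × S / (S + 0.69T).

Thus 0.86 is a ceiling, and using it can understate activity. Estimate S and T by Rietveld refinement of diffraction data or, better, measure w by atomic absorption after nitric acid digestion. Divide each rate by mw / 107.87, where m is grams of powder.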